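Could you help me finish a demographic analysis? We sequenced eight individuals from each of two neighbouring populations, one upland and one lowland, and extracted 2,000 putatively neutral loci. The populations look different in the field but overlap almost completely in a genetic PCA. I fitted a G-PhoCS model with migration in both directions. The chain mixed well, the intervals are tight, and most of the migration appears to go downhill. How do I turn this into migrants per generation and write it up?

Populations that exchange more than roughly one effective migrant per generation can be so well mixed that their sequences say little about which way lineages moved. That is probably why G-PhoCS runs on identical data can disagree in this range, even reversing direction. A chain may settle on one of several explanations and still give tight intervals. Your PCA overlap makes this worth checking.

1. Run at least three independent chains, each with a different seed.

2. Convert each separately: Nm(A to B) = M(A to B) × θ(B) / 4. M is the mutation-scaled migration rate, and θ(B) is the recipient's mutation-scaled population size.

3. Compare size and direction across chains. If either direction exceeds about 1, distrust both estimates, including a small uphill one. Do not pool chains that disagree. Either direction can be exaggerated, and no established correction exists.

4. Before claiming downhill flow, simulate sequences matching your population sizes, split time and sampling. Include one-way and symmetric migration at Nm of 0.01, 0.1, 1, 2 and 10. Analyse them in replicate with your real settings, checking whether the true direction is recovered and whether equal exchange looks lopsided.

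5. Tabulate every run. If you summarise with the highest Nm, label it as a maximum, because it leans upward.

6. Seek separate support for high gene flow, such as near-zero FST, f4 tests, ancestry tracts or a site-frequency-spectrum model.

If you are above the threshold, and unless both replicates and simulations justify more, write: "Gene flow was high (Nm > 1), enough to limit neutral differentiation, but its precise magnitude and direction are unresolved." If both directions fall below it and the chains agree, give directions and credible intervals.

The cutoff is approximate and rests on limited evidence, so your own simulations are the best guide for your dataset.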